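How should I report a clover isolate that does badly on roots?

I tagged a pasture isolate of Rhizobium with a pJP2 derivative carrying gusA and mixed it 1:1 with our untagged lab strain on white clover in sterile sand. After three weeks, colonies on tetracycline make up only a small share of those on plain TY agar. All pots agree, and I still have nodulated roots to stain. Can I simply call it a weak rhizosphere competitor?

Not yet, because any of your isolate's cells that dropped the plasmid are being scored as the lab strain. Despite its par genes, pJP2 is unstable in some wild isolates. Losing it from half the cells would make an equal competitor look three times worse.

Grow the tagged isolate alone without tetracycline, for about 20 generations in broth and for three weeks on clover. Plate each on plain TY and patch at least 100 colonies onto tetracycline. Call the resistant fraction from clover r. If it is about 1, your reading holds.

If it is lower, run strain-specific PCR on sensitive colonies from the mixed pots, since patching cannot tell you whose they are. A rougher fallback is p = resistant count/(r × total count). Report [p/(1−p)]/[p₀/(1−p₀)], with p₀ the isolate's true inoculum share. Severe loss calls for a repeat with a chromosomal tag checked against the parent.

Do stain those roots. Plenty of blue nodules would hint at undercounting, but white ones could belong to either strain.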